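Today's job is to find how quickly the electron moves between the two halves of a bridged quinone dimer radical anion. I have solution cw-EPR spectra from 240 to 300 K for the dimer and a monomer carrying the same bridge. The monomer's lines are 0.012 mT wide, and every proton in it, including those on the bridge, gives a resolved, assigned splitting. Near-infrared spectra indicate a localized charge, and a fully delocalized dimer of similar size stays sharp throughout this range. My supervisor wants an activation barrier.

Can I carry the monomer's width straight into the exchange simulation? That goes wrong when the width conceals unresolved proton couplings. Hopping averages those couplings and narrows their contribution by up to √2, so holding the apparent width fixed makes simulations too broad. Such a case needs ENDOR to measure the hidden couplings, followed by a refit of the residual width.

Here, though, every proton already has a resolved, assigned splitting. No significant coupling is left inside those narrow lines, so their width is already the one I need. ENDOR is unnecessary, and I can use the ordinary treatment.

I will fit the monomer's couplings and width at each temperature and give both sites those values, with each nucleus coupling only while the electron occupies its site. Then I will fit only the rate k to the dimer, taking its uncertainty from the rates that raise the root-mean-square deviation by 5%. The delocalized control shows no tumbling broadening, so all temperatures can enter the plot of ln(k/T) against 1/T, whose slope is −ΔH‡/R.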